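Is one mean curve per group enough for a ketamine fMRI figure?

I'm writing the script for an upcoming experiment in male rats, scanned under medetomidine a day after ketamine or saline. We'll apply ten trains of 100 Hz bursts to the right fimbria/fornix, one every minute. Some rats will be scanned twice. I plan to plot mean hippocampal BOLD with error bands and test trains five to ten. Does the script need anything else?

Yes, it should plot individual sessions first. With this stimulation, medetomidine-sedated males give two shapes: the first hippocampal response either ends promptly or remains high long afterward. The second shape comes with larger late responses, even after baseline correction. Your mean curves would hide an imbalance that could look like ketamine's doing.

Overlay the right dorsal hippocampal traces, each divided by its initial baseline, under coded filenames. Label each by whether the signal comes back down before train two. Label repeat scans afresh, because rats can switch. Print the counts for each treatment.

For each session, average trains five to ten as 100 × (signal / baseline − 1), with baseline taken from the 12 seconds before each train.

If you see one shape, or both give nearly equal late values in controls, pool. If they differ or you can't tell, compare treatments within one shape. That costs sessions and isn't a validated cure, particularly if ketamine affects which shape occurs. In that case, make it a two-panel figure, with the within-class comparison next to the pooled one.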